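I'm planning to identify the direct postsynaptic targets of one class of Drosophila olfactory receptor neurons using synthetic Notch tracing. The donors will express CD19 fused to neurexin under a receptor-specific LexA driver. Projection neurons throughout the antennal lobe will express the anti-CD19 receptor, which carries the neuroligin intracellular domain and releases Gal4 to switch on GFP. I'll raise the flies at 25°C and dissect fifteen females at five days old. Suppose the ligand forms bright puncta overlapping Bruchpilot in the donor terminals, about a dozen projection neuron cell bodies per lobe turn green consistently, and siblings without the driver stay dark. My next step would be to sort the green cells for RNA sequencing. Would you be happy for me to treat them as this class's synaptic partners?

The dark siblings argue well against ligand-independent cleavage of the receptor and leaky GFP expression. Mistargeting of the ligand is also less worrying given its overlap with Bruchpilot, although bright puncta cannot exclude a weaker pool outside active zones. Contact during early axon growth could leave lingering GFP, but odorant receptor promoters generally switch on late in pupal development, after glomerular targeting. Nor is a dozen cells disqualifying. Most glomeruli have only a few uniglomerular projection neurons, but multiglomerular neurons could supply the rest.

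The siblings, however, lack more than a trigger for the receptor. They also lack the extra neurexin in the donor terminals and the artificial bridge between CD19 and its antibody. Neurexin organises synapses, and a tightly binding pair of membrane proteins could stabilise contacts that would otherwise be brief or absent. The neuroligin portion is intracellular and cannot itself bind neurexin, but the neurexin fusion could engage endogenous partners. The labelled flies could therefore have connections that ordinary flies do not.

None of the proposed observations tests this. An induced contact could contain Bruchpilot, recur in all fifteen females and depend entirely on the driver. Rewiring is only a risk, but sequencing would not expose it, since wrongly included cells would still give convincing projection neuron transcriptomes. The same is true of cells labelled through close contact without a synapse.

The green cells should therefore be treated as candidate partners, with the sort held until their identity is checked. First, sparse labelling should establish which projection neuron types they are and whether their dendrites enter the donor glomerulus. Then any types beyond that glomerulus's own uniglomerular neurons should be tested in flies carrying no tracer, by stimulating the donors and recording short-latency monosynaptic responses. Confidence is high that the cells are responding to the ligand, but only moderate that all twelve are natural synaptic partners.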